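When is a low score a poor reason for rejection?

The program FTMap finds drug-binding pockets by counting clusters of simulated probes. Its cutoff, set on soluble proteins, rejects many real pockets in G protein-coupled receptors, probably in part because other sites compete for the probes.

Imaging thresholds can travel just as badly. Mast cells with long-lived fluorescence are relatively bright in unsensitized culture but, for unknown reasons, dim in living skin, so borrowed settings can miss them. Both standards, fitted to one population, selectively lose real members of another.

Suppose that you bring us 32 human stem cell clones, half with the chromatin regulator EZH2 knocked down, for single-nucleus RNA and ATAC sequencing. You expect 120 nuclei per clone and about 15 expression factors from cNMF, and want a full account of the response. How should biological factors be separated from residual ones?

Here the borrowed standard would be a coherence or enrichment cutoff suited to coordinated programs. In ARID1A-depleted pancreatic cancer lines, a factor lacking both can mark cells that diverge from one another, probably through scattered derepression. We can only suspect this in your clones, but a cutoff would then make them seem too uniform.

We recommend testing weak factors as possible variability axes. Simply lowering the cutoff risks naming a shared state that does not exist. Measure similarity among each factor's top 5% of cells with nonzero usage, and correlate clone-level usage with dispersion in 30 principal components. Against factors from 30 gene-wise shuffles, a variability axis should give lower similarity and a more positive correlation. Check depth, seek agreement with ATAC peak entropy, and do not demand identical genes on repetition. If the tests disagree, leave the factor unresolved.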